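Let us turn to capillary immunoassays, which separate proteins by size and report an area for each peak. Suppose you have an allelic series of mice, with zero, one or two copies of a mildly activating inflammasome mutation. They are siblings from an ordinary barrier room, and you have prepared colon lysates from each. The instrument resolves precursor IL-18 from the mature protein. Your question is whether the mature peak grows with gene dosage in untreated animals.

The decisive step is to raise the same genotypes germ-free, alongside your barrier groups. Normal gut bacteria induce IL-18 in every sibling, and that can flatten an apparent dosage curve. No instrument can tell which stimulus produced a molecule of mature IL-18. Take away the bacteria, however, and the wild-type signal almost vanishes, while the mutation's contribution may remain.

So, unless your barrier samples already separate, have heterozygous embryos transferred into germ-free foster mothers, and intercross the offspring. Budget several months, and verify sterility by culture and 16S PCR. Harvest whole, flushed colon from animals matched for age and sex, then run all groups together at equal protein loading.

Now subtract the wild-type mean mature peak area from each mutant genotype's mean, within each housing condition. The germ-free difference minus the barrier difference is your interaction estimate, which tests masking.

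Support for this explanation is narrow and comes from homozygotes, so check that your wild-type signal drops, and assume nothing about heterozygotes. Keep those barrier groups, too, because some mutations may need microbial ligands to act.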